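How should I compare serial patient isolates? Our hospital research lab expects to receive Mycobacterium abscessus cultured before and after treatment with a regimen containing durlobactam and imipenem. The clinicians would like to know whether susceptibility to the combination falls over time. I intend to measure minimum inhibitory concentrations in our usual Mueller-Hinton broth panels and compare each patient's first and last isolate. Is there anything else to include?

Add an agar plate wherever you suspect resistance. In laboratory derivatives of the type strain, PonA1 loss raises the MIC of durlobactam alone over sixteenfold on five-day 7H10 agar, but no more than twofold in three-day 7H9 broth. With patient isolates, Mueller-Hinton and a partner drug, a similar blind spot is only my hunch, but it's worth a cheap plate.

Use 48-well 7H10 plates with twofold durlobactam dilutions from about 1 to at least 128 mg/L and drug-free wells. Add a combination series matching your panel. Spot 15 µL at OD600 0.05 of both isolates and the type strain, incubate at around 37 °C, and read the lowest concentration stopping visible growth at five days. My opening bet for a meaningful rise would be a repeatable fourfold.

Before changing your routine, run one baseline and suspect pair in duplicate in both formats, reading on days three and five. If broth also rises at least fourfold, it suffices for that isolate on that day. For now, keep your panels and add the plate.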